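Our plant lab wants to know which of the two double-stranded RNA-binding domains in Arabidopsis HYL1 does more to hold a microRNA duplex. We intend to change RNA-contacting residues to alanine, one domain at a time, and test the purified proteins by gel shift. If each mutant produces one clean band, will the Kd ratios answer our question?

They can be compared as binding energies only if the steps have the same stoichiometry, and a clean band doesn't establish that. In purified human TRBP, lysine-to-alanine changes in either domain weaken siRNA binding while producing one slower band, whose complex accumulates protein as the concentration climbs. The corresponding PACT mutants keep their normal size, although PACT also self-associates. Neither result predicts what HYL1 will do, so check it directly.

Borrow the TRBP conditions as a starting point. Put mutants and wild type on the same native gel, with 0.5 nM labeled duplex and protein up to 1,300 nM. Follow with the deciding experiment, Superdex 200 gel filtration of 300 nM duplex plus 330, 650 or 1,300 nM protein in 150 mM NaCl. Include separate runs of duplex and protein.

Where the sizes support matching stoichiometry, calculate ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. Where a mutant complex outgrows wild type, list its size with an apparent Kd and exclude it from your ranking of the domains.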